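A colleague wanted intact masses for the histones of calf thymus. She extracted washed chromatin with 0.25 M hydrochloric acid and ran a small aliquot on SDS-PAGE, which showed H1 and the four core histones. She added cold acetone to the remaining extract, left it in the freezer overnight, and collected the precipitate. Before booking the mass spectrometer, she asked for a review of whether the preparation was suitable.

The preparation is reasonable. Acetone becomes a concern when histones have been eluted from gels into basic SDS buffer, where H1 can disappear and +98 Da satellites can form, probably through base-promoted condensation of the solvent. Such eluates call for about 25% trichloroacetic acid instead. Her histones, however, met acetone in hydrochloric acid, and only the analytical aliquot encountered SDS. There was no base to drive that reaction. She should wash and dry the pellet, dissolve it in water, make her usual recovery check, and measure the masses.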